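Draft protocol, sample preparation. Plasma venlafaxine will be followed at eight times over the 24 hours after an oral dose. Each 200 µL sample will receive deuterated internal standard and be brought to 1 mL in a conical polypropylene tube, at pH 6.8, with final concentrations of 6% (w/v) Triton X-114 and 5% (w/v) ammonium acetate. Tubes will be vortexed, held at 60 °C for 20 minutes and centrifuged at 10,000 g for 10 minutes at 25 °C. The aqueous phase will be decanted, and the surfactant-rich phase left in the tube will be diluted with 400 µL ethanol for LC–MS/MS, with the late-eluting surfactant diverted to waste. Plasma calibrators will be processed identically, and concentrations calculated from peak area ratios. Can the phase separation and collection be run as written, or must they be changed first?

Decanting only works if the surfactant-rich phase lies at the bottom and stays there, so I start with the salt. More salt lowers the cloud point and sharpens separation, but enough of it makes the water dense enough to float the surfactant. Using typical values, Triton X-114 is about 1.05 g/mL, while 5% ammonium acetate is about 1.01, and fivefold diluted plasma adds only around 0.005. Hydration narrows that gap, but this is a light salt at a modest concentration, so I expect the rich phase to sink.

Next I consider temperature. Heating dehydrates and compacts the rich phase, while cooling stiffens it for decanting but eventually redissolves it. The usual cloud point is in the low to middle twenties, which would make a 25 °C spin marginal in pure water. Here, roughly 0.65 M ammonium acetate should lower it, and the tubes enter a short spin already separated at 60 °C. I see no reason to change either temperature, and venlafaxine should tolerate that brief heating.

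Too little surfactant would leave a film that is easily lost, and too much would leave little water to pour off. With 60 mg per tube, I expect a viscous layer of perhaps a few hundred microliters at most, which the conical tip should retain and 400 µL of ethanol should dissolve.

Venlafaxine is mostly protonated at pH 6.8, so extraction may be incomplete, but that does not prevent phase separation. The deuterated standard is present beforehand and should track partitioning, small decanting losses and variation in final volume. Identically processed plasma calibrators cover the shared matrix effects, and diversion keeps most of the surfactant out of the source.

I am fairly confident that the rich phase will form below and stay behind on decanting, so I would run the separation and collection as written.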